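When comparing parvalbumin (PV) synapses on somata and dendrites by fluorescence, it is natural to require a gephyrin punctum at each one. In adult mouse barrel cortex, that rule undercounts the soma more than the dendrites. Even with antibody staining of 70 nm array tomography sections, expect to lose a fifth to a third of somatic PV synapses but only about a tenth of dendritic ones. The soma-to-dendrite ratio therefore comes out too low.

With the Gephyrin.FingR intrabody and confocal imaging in juvenile mice, over half of soma-adjacent PV boutons lack a gephyrin punctum on average. This holds on layer 2/3 and layer 5 pyramidal cells and on PV cells. On pyramidal somata, gephyrin-negative boutons tend to be smaller, so requiring gephyrin also favors large boutons. Some somata have gephyrin at nearly every bouton and others at few, so do not borrow a correction factor.

At least part of the shortfall comes from real GABAergic synapses, identifiable by electron microscopy, that label poorly for gephyrin. Boutons synapsing on neighbors and intrabody failure cannot explain it all, and gephyrin-negative PV synapses persist in LR White, a resin that better preserves antigens. Whether gephyrin is absent, scarce or masked isn't established, and the reason somata are affected more is unknown.

1. Identify synapses without requiring gephyrin. In array tomography, a definition that works is a PV bouton with GAD, VGAT and synapsin on at least two serial sections, and immediately adjacent GABA-A receptor α1 on one. Don't assume that α1 catches every synapse or is less biased.
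2. Check marker coverage under your own imaging conditions. Co-stain for PV, VGAT, gephyrin and α1, and pick about 100 PV/VGAT contacts per compartment on one cell type with both postsynaptic channels hidden. Then score how often each marker is missing in each compartment, shifting the channels to estimate chance apposition.
3. If gephyrin coverage is uneven in your confocal images, try α1 apposition first, starting with a 3D edge-to-edge gap under 0.15 µm. Report both total and receptor-confirmed contacts, since a contact alone may not be a synapse.

Gephyrin remains appropriate when the scaffold itself is the subject, or for dendrite-only array tomography counts that can tolerate a small undercount. The dendritic loss and the soma-to-dendrite bias are established for ultrathin sections, so don't assume that either is small in confocal imaging. Other regions, species and inhibitory inputs need their own check.

When comparing soma with dendrites, record gephyrin as a property of each PV synapse, and do not reject a synapse for lacking it.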